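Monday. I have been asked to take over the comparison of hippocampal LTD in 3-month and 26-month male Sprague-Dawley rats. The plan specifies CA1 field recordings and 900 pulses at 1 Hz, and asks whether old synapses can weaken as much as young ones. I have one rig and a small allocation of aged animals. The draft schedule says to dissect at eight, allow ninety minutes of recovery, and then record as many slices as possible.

That schedule would have me averaging over a moving target. The ability to express LTD builds for hours after cutting, more slowly in old tissue. My morning slices may show nothing, and around noon I could see an age deficit that is mostly gone by two. Neither matched rest nor a quiet baseline protects me.

So eight o'clock is time zero, and my trains belong between one and three. That means about two slices a day, with times balanced between ages. I will hold them at 28–30°C, record at 25–28°C, and keep calcium at 2.5 mM and magnesium at 1.5 mM, since equal concentrations delay and weaken LTD. My measure will be 100 × (1 − slope at 30–40 minutes after the train / baseline slope).

These timings come from a single lab, so I need a pilot plotting LTD against elapsed hours to see both ages flatten. Late testing might also conceal a real deficit. If we write about aging generally, I will present 3–5 hours and 5–7 hours separately.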